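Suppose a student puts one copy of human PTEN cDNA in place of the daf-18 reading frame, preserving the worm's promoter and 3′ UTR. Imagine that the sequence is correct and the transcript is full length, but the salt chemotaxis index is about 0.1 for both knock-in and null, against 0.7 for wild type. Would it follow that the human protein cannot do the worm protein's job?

Assume, for illustration, that improvement over the null equals protein supply multiplied by ability to substitute. Zero improvement implies zero ability only if supply is adequate, which neither sequencing nor mRNA establishes. Indeed, the same cDNA rescues at least partly at this locus when arranged as native promoter, GFP::T2A, PTEN, unc-54 3′ UTR and retained selection cassette. Its ability therefore exceeds zero. Since several elements change together, none can be singled out as the cause. The student should rebuild with all of them and demonstrate reference rescue before attempting variants.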